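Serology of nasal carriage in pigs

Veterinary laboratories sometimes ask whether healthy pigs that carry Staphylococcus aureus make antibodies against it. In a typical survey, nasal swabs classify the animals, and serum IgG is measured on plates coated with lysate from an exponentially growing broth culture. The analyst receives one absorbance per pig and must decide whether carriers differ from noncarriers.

Coat with biofilm lysate as well as broth lysate before accepting a negative result. Choose an isolate that forms strong biofilms by crystal violet staining, lyse both preparations identically, and test every serum, including negative controls, at equal protein loading. In pneumococci, carriage antibodies tend to bind biofilm lysate better, since colonizing cells express different proteins from broth cells. Broth coating can thus understate responses and conceal group differences. Whether this extends to staphylococci in pigs needs checking, so compare each animal's two background-corrected signals and report both.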